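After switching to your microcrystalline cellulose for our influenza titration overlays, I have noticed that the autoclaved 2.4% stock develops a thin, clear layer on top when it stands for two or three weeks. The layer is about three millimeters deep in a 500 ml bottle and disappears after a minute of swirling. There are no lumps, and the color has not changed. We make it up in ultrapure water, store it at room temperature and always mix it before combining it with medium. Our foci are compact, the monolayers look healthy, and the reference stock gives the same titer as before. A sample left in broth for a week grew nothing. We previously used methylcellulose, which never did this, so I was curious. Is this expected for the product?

Yes, this is expected. Microcrystalline cellulose forms a suspension of fine particles that can settle slightly on standing, whereas methylcellulose dissolves and so has nothing to settle. A few millimeters of clear liquid that disappears on swirling is harmless, and your compact foci and unchanged reference titer show that the overlay is working properly.

You can keep using this bottle and storing it at room temperature. Just continue mixing before each use, and swirl the diluted overlay again before dispensing, since it settles more readily than the stock. You would only need a fresh batch if it developed lumps that would not disperse or showed signs of contamination.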